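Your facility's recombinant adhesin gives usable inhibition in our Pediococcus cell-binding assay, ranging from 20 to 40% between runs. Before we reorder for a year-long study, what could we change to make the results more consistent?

I'd first standardise the bacterial inoculum and check where your adhesin dose sits on the inhibition curve. A spread of 20 to 40% is ordinary for a cell-binding assay and doesn't suggest faulty protein.

Harvest the Pediococcus at the same growth phase from one batch of medium, disperse it consistently, and plate each inoculum, since tetrads and clumps distort counts. Keep host cells within a narrow passage range and at the same age after confluence.

Run one titration, perhaps from 1 to 100 µg/ml, and choose a dose just onto the plateau, where small errors matter least. Preincubate it with the cells for 30 to 60 minutes, keep washing identical, and use four to six wells per condition, normalised to buffer controls on the same plate.

Your existing data can show where to concentrate. Scatter between replicate wells points to washing or clumping, shifts between days point to the cultures, and steadily declining inhibition suggests protein storage.

For the study, order a single lot with about 30% spare and compare it with the current one before switching. Store single-use aliquots at minus 80 °C in low-binding tubes, and include a reference dose on every plate. If variation persists, keep key comparisons within runs and treat run as a block in the analysis.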